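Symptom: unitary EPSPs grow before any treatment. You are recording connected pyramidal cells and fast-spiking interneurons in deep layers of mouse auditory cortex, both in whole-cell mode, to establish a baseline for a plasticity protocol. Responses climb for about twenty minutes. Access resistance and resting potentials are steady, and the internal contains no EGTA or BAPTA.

Whole-cell dialysis of a presynaptic neuron can raise release even without chelator. This appears to happen at rat layer 5A inputs to fast-spiking cells, yet their layer 2/3 counterparts stay stable, so test your own connection before assuming any mechanism, including postsynaptic polyamine loss.

Hold the interneuron for at least 45 minutes, then patch another connected pyramidal cell. In other pairs, keep the pyramidal cell and change the interneuron. The replacement that restarts growth marks the likely source. Time the plateau from that cell's break-in, and confirm a flat baseline before induction.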